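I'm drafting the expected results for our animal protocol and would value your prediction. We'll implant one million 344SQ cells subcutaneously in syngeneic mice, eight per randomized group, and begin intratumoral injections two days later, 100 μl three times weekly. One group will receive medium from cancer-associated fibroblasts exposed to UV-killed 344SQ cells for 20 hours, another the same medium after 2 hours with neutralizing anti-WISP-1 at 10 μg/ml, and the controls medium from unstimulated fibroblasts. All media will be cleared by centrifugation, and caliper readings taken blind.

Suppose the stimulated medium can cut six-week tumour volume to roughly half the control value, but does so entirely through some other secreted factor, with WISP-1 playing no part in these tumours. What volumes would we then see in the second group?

If WISP-1 plays no part in these tumours, neutralizing it, whether in the medium or at the injection site, removes nothing that matters. The active factor would still be delivered at the same dose and schedule. The second group could differ from the first only through some other effect of the antibody or its handling.

The main candidate is the antibody itself, which stays in the medium and is injected repeatedly into immunocompetent mice. Free IgG or immune complexes could engage Fc receptors on myeloid cells, and a foreign IgG could provoke an antibody response. However, each injection contains only 1 μg, roughly 0.05 mg/kg, and the whole course totals about 18 μg. Control antibodies are routinely given at 100–200 μg per dose with little effect on tumour growth, and even the local concentration of 10 μg/ml is well below that of endogenous IgG. Complexes would be limited by the WISP-1 present, probably nanograms per dose. To mimic neutralization, these small inputs would have to double the final tumour volume, which is unlikely. Adding isotype-matched IgG to the comparison medium would cover most such effects without extra animals.

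The two-hour incubation could also reduce the true factor's activity. That would require substantial decay of something that had accumulated over 20 hours in culture, or a chance cross-reaction with the antibody. Neither is likely, and holding all media for the same two hours removes the handling difference.

The second group should therefore reach roughly half the control volume at six weeks, indistinguishable within normal variation from the group given stimulated medium alone. For example, if controls average 1,000 mm³, both treated groups should be near 500 mm³. The protocol can state that WISP-1-independent suppression predicts no reversal by the antibody.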